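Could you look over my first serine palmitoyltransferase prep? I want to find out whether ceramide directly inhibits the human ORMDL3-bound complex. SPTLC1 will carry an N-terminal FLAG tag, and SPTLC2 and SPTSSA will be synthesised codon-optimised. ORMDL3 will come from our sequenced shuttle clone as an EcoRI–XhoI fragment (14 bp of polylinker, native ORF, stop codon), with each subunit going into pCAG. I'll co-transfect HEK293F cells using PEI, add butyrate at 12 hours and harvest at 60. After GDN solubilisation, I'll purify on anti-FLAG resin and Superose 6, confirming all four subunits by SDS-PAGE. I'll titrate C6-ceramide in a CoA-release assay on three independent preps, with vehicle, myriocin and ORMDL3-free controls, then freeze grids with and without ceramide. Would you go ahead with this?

The experiment depends on the purified complex carrying a regulatory subunit that can still respond to ceramide. The FLAG tag is a minor concern, because the SPTLC1 N-terminus lies in the lumen, away from the cytosolic active site. GDN is mild, and although it may sequester some C6-ceramide, that should mainly shift the apparent potency. Co-purified lipid or endogenous ORMDL could narrow the response, but the titration and ORMDL3-free comparison should remain informative. Myriocin accounts for CoA release unrelated to the enzyme.

The short polylinker needs more thought, because it also supplies the sequence context for translation initiation. The ORMDL3 fragment has no stated Kozak sequence, and the native ORF begins with methionine and asparagine, placing an A rather than the favoured G at position +4. Unless the polylinker happens to provide a purine at position −3, the start will be weak, and some ribosomes will scan past it. ORMDL3 has another in-frame methionine at residue 17, so this could produce a protein lacking its first sixteen residues. Sequencing the shuttle clone confirms the DNA but does not show where translation begins.

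That truncation would matter particularly here. The ORMDL3 N-terminus helps bind ceramide and obstructs substrate access in the inhibited complex, whereas the membrane helices can support assembly without it. A shortened protein could therefore co-purify, give a good Superose 6 peak and run only about 2 kDa smaller, which is easily overlooked on a gel. The result would be weak or absent inhibition, reproducible across all three preps, with missing N-terminal density readily mistaken for flexibility.

The prep should go ahead after one construct change and with one check. Place GCCACC directly before the native ORMDL3 start codon, leaving the protein sequence unchanged and excluding any upstream ATG. Then confirm the full-length N-terminus by mass spectrometry before interpreting titrations or freezing grids. Truncation is plausible rather than certain, but it is cheap to prevent and could produce a convincing false negative.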